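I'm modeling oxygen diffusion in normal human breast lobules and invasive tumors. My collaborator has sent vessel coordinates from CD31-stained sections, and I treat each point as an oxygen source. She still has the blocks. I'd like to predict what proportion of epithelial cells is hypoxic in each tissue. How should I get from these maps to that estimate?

Rebuild the source maps from sections costained for CD36 and CD31. Most lobular capillaries can appear only with CD36, while tumor vessels usually appear only with CD31. Your present maps could therefore exaggerate diffusion distances and predict false hypoxia in normal tissue.

Have your collaborator remove adipocytes and verify CD36-only profiles by red cells, surrounding laminin, and links to CD31-positive vessels. Assign one source per vessel showing either marker, then solve the model. Support for this staining pattern is inconsistent across labs, so run both maps to test its effect on your prediction.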